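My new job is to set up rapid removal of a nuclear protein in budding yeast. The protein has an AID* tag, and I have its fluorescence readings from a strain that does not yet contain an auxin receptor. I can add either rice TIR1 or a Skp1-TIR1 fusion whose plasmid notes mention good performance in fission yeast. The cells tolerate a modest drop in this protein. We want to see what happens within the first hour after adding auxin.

I should choose plain TIR1, on a medium-strength promoter. Tethering Skp1 ought to help ligase assembly, but in S. cerevisiae it can weaken degradation. Nuclear clearance may take about two hours with the fusion, which would miss my window, against roughly twenty minutes without it. The price of plain TIR1 is losing perhaps a third of the protein beforehand, which the fusion would largely spare. These estimates rest on limited reporter work, so I will compare uninduced fluorescence with my receptor-free strain, then add auxin and image every few minutes.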